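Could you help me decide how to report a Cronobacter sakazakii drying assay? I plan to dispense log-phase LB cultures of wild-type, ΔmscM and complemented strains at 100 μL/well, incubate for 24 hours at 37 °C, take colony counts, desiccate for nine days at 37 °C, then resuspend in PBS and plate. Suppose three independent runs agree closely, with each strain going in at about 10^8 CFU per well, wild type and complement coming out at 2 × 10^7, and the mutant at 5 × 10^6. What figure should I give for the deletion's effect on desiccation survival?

Each strain's recovery should first be expressed against its own count just before drying. Wild type and complement give 2 × 10^7 out of 10^8 CFU, or 20% survival, while the mutant gives 5 × 10^6 out of 10^8, or 5%. These are losses of 0.70 and 1.30 log10, respectively.

A general growth defect could produce a lower final count without any change in drying tolerance. To explain this result, however, the mutant would have to enter desiccation with about a quarter as many viable cells. The counts taken after the 24-hour incubation show equal inputs, and that incubation should bring all three strains into stationary phase. Unequal growth therefore does not explain the gap, and restoration by complementation ties it to mscM.

The other consideration is when the cells die. MscM is a mechanosensitive channel, and rewetting dried cells causes an osmotic downshift, so some mutant cells could be lost during resuspension. To account for the whole difference, that step would have to kill three quarters of the mutant cells that would otherwise recover. The main emergency release channels, MscL and MscS, have not been deleted, and PBS is gentler than water, making that a less likely explanation. Any plate count of dried cells includes rehydration, so the recovery conditions should be stated, without claiming which stage MscM acts in.

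The figure to report is a fourfold reduction in survival, equivalent to 75% lower survival or an additional 0.60 log10 loss. Suitable wording would be: "After nine days of desiccation at 37 °C and rehydration in PBS, survival was 5% for ΔmscM versus 20% for wild type, a fourfold reduction that was fully reversed by complementation."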